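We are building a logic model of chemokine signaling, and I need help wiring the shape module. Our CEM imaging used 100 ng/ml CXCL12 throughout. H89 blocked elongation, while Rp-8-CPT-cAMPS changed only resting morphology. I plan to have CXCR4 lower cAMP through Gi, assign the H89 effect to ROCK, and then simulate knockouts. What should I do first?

Test both connections first, because every simulated knockout inherits them. In CEM cells, CXCL12 promptly increases cAMP despite Gi, with calcium partly responsible. That cAMP may displace your Rp antagonist and make PKA look dispensable.

Repeat the imaging at 25 to 30 ng/ml with the antagonist unchanged, confirming that controls still elongate and using each treatment's own resting baseline. If inhibition emerges, provisionally connect PKA to shape. Competition remains an inference, so confirm with a PKA biosensor and the anchoring disruptor Ht31 before fixing the wiring.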